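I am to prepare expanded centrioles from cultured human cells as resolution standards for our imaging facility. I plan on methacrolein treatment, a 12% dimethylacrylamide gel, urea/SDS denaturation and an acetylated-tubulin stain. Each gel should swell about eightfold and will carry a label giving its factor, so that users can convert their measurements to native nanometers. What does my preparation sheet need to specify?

I must time the separate anchoring step: 7–10 minutes in 0.1% methacrolein at 37 °C. In some human cells, this preparation gives centrioles about 15% smaller after 20 minutes and a third smaller after 3 hours, so a generous soak could make my labels misleading.

Urea/SDS leaves even briefly anchored centrioles slightly small. I'll substitute 200 mM SDS, 200 mM NaCl and 50 mM Tris, pH 6.8, for 1.5 hours at 85 °C.

I'll release a gel when about 20 end-on distal rings, divided by its factor, average near 193 nm.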